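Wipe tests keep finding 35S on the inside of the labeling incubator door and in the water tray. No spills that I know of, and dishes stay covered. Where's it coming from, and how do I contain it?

It is almost certainly coming from volatile breakdown products of 35S Met/Cys, which escape covered dishes, dissolve in water and settle on surfaces.

1. Put dishes in a lidded box with activated charcoal, using HEPES-buffered medium if it is sealed. Keep a charcoal tray in the incubator too, and replace both regularly as radioactive waste.
2. Thaw stock in a fume hood and vent the vial through a charcoal-packed syringe. Use stabilized label in single-use aliquots to reduce breakdown.
3. Discard the tray water as radioactive waste after each run, clean the door, gasket and shelves with detergent, and recount wipes by liquid scintillation.

Tell your radiation safety officer, and if counts persist, check the fan and filter together.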